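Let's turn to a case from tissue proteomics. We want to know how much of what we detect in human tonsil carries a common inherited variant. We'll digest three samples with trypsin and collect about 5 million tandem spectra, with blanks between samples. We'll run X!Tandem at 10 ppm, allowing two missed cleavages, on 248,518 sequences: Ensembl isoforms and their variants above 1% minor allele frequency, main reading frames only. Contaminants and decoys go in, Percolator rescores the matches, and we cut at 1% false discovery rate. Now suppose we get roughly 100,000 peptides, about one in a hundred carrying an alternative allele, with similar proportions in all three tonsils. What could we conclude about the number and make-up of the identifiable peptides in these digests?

Your database looks large enough to cost identifications through chance matches, but what matters is the number of distinct peptides. Isoforms and variants share most of theirs, so roughly twelve times the canonical entries adds far less search space, and the loss is probably a few percent.

Database searching also assumes that proteins match inherited sequences. Tonsil partly breaks that assumption, because its B cells make rearranged, hypermutated antibodies. However, those sequences are spread across many clones, mostly too scarce to detect, and you would need tens of thousands of missed identifications to alter the picture much.

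Finally, your 1% error rate applies to the whole list. If set at peptide level, it allows about 1,000 false peptides. Should roughly 5 to 10% of those fall on variant sequences, 50 to 100 variant calls would be wrong, which matters individually but barely moves the proportion.

You can reasonably conclude that these digests yield about 100,000 identifiable peptides with this workflow, about 99% matching reference sequence and roughly 1,000 carrying a common alternative allele. That is plausible because short peptides seldom span a common coding variant that the donor carries. The figure describes distinct detected sequences, so it does not give the share of protein mass or of proteins carrying variants.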